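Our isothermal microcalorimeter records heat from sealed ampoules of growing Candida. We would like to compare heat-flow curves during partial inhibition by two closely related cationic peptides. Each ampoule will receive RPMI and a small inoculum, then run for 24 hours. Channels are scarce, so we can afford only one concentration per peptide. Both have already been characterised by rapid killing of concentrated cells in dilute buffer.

Give each ampoule one quarter to one half of that peptide's own 90% inhibitory concentration, measured beforehand by XTT in a twofold dilution plate with matching medium, inoculum and duration.

To see why, write the ampoule dose as D = f × R × B. Here B is the buffer killing concentration, f is the sublethal fraction, and R converts buffer killing into growth inhibition. Salt raises R. Sparse cells, prolonged contact and a less demanding endpoint lower it. The assay changes apply to both peptides, but salt sensitivity is individual, so R cannot be shared.

A hydrophobic, tryptophan-rich peptide that still kills in saline can have R near 1, giving D of 0.25B to 0.5B. A salt-sensitive analogue can have R near 30, giving roughly 8B to 15B. Loading both at 10B could therefore produce a flat trace from the tolerant peptide.

These values of R are weakly established, and sealed ampoules differ from plates. Confirm that treated cultures produce substantial but reduced heat and that most recovered cells have intact membranes.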